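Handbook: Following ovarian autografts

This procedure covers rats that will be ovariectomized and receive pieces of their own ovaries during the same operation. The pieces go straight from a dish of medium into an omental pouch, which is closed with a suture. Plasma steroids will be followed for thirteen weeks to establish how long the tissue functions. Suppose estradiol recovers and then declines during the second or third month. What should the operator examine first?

Examine graft survival and the remaining follicles first.

A late decline calls for a different first step when ovarian cells are held in calcium-gelled alginate. In some coated omental capsules in rats, estradiol alone drops from around day 40–60 although most cells are alive, and strontium gelling prevents it. That outcome varies between laboratories, so capsule users should check their own weekly hormone curves and look for mineral. Here the tissue goes in bare. There is no alginate and no crosslinking ion to replace, so the ordinary workup applies.

1. Confirm the decline using weekly estradiol and progesterone values, alongside intact and ungrafted ovariectomized controls. A working graft can cycle, so one low sample means little.
2. Check assay controls and vaginal cytology. These help separate a real loss of function from assay drift or sampling at different cycle stages.
3. Measure FSH. A rise supports a loss of feedback from growing follicles.
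4. Retrieve the graft and assess its size, vessels, necrosis and fibrosis. Free tissue is short of oxygen until vessels grow in, and early injury can shorten its working life.
5. Count primordial, growing and atretic follicles in systematically spaced sections, using tissue fixed at surgery as a reference. Give this step the most care, because a graft can have living stroma yet too few follicles to sustain estradiol.
6. Record corpora lutea and cysts, and read them alongside progesterone. They help distinguish abnormal cycling from an exhausted follicle supply.

If the grafts are scarred and poorly vascularized, improve fragment size, handling time and contact with the omentum. If they are well supplied but depleted, review early follicle loss and transplant more follicle-rich tissue in the next series.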